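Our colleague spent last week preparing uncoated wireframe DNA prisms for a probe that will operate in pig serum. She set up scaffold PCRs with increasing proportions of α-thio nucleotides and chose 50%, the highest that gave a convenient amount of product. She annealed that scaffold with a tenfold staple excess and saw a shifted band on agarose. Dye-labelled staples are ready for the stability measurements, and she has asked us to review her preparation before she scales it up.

She should postpone scaling up, because she selected for synthesis when assembly is the tighter constraint. Scaffold made at 50% generally forms defective particles that serum destroys readily, and problems already appear around 35%. A shifted band does not establish correct shape, nor can she rely on additional staples to restore it.

Her working recipe should be 20%, with every base present at 160 µM in normal form and 40 µM in α-thio form. In the 15–20% region, something like half the particles may last ten hours, compared with a quarter of unmodified ones.

Those expectations have little support across shapes or sera, so she should prepare small batches at 0, 10, 15, 20 and 35%. She should image them and reject any with more unfolded scaffold than the control. In one lot of pig serum, she can then track E = 1 − I_DA/I_D, the ratio being donor intensity with acceptor over that without. Ending with DNase lets her calculate survival as (E − E_digested)/(E_initial − E_digested). The best-surviving, properly folded batch is the one to scale up.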